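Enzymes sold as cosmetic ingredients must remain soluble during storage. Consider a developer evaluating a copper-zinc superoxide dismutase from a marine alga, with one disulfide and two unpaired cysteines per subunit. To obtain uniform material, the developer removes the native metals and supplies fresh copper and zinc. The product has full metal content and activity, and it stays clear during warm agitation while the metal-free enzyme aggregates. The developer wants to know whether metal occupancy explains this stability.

Begin by comparing the product with enzyme that still carries the metals it acquired in the alga. This control matters most because it has bypassed reconstitution. Added copper can catalyze permanent oxidation of unpaired cysteines, yet the altered enzyme may bind its metals and work normally. The product and the metal-free enzyme may therefore differ covalently despite passing both quality checks. Measure the control's metal content as well, since cells often leave copper sites underfilled.

Count reactive thiols in the native, metal-free and reconstituted materials. Treat each at 0.5 mg/ml for three hours at 37 °C with 3 mM freshly prepared 5 kDa maleimide-PEG in 1% SDS at pH 7. On SDS-PAGE, each attached PEG slows the chain. Judge losses against the native lane, because buried residues may escape labeling. Where thiols are missing, use intact mass spectrometry to seek additions of 32 or 48 Da, corresponding to two or three oxygen atoms. Also reduce a portion, remove the reductant and label again. Disulfides are reversed by this treatment, whereas these oxygenated forms persist.

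Next, find a stress that aggregates the native enzyme and apply it to the product. Human SOD1 typically begins aggregating in about 10 to 35 hours when shaken with a Teflon bead at 37 °C, at pH 3 with 1 M guanidine, but an algal enzyme may need other conditions. Then remove the product's metals and test whether it aggregates again.

Preserved thiols and restored aggregation together justify crediting occupancy. Failing that, estimate protection from the native and metal-free enzymes and state their actual metal contents. Until then, report only that the product stayed clear for the period observed, with binding and chemical modification unresolved.

Metals probably do contribute some stability. The evidence that oxidation itself prevents aggregation is correlational, which is why each new enzyme needs these controls.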